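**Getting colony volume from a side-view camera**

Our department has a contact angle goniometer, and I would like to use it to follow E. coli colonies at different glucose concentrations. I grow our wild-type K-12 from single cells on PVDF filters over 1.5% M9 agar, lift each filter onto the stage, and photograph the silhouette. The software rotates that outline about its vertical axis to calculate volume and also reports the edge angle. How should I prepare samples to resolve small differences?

Start with a strain that cannot swim. Your software treats each colony as a solid of revolution, but motile K-12 can travel on a filter, plausibly in a thin liquid film, even with 1.5% agar below. The resulting colonies are irregular, so their calculated volumes change with the side facing the camera. Sharper photographs will not correct that.

1. Knock out the flagellin gene, *fliC*, and use this parent for all conditions, controls and later mutants. This is what gives you consistent, rotationally symmetric mounds. There is no need to remove *flu* or *fimA*, and doing so might itself reshape them.
2. Give the cells five hours in LB, then dilute roughly 1:5,000 into M9 containing 0.5% glucose. Shake for 16–22 hours at 37°C, diluting again as needed to stay under OD600 0.6.
3. Collect cells on sterile 0.45 µm PVDF, sparsely enough that silhouettes will not overlap. A constitutive chromosomal fluorescent marker lets you verify single founders under a microscope.
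4. Place the filters face up on the test plates at once and incubate at 37°C. Pour equal volumes, such as 8 mL per 35 mm dish.
5. At 24 hours, photograph both wild-type and ΔfliC colonies from above and from several sides. Trust the calculated volume only when the footprint is circular and the side views agree. Then check that independent cultures give overlapping outlines.
6. Compare conditions at the same age, because growth changes from exponential to linear at roughly 24–32 hours. Record slopes along the outline as well as height and width.

The benefit has been judged only from images in one strain, membrane and medium, so repeat step 5 at your lowest and highest glucose levels. If you actually want native architecture to which flagella contribute, this deletion is unsuitable.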